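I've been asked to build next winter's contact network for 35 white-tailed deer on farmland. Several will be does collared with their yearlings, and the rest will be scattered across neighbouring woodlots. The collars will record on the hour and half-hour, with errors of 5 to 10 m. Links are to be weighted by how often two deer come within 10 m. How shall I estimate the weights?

The obvious tool is a movement model for each deer. But that gives me the best path for each individual, when what I need is the gap between two. Fitting things singly does nothing to preserve their spacing, and that matters once the adjustments rival the spacing itself.

A doe's track might move a few metres north of her fix, and her yearling's a few metres south. An observed contact would vanish, and could stay missing all window, since successive predictions are so alike. That is the likely explanation for interpolation lowering some rates. Most of my weights may rise, hiding family pairs that lose more than they gain.

So I'll build the network twice, from raw fixes and from one-minute predictions. I'll reduce the predictions to half-hours, with any close minute counting, and put the two daily rates side by side for each pair. I'll tally links that appear, vanish, strengthen and weaken, within families and between them, and look up the predicted distance at each raw contact. Interpolation will supply the rare links. Where it removes family contacts, the raw rates go in the report too.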